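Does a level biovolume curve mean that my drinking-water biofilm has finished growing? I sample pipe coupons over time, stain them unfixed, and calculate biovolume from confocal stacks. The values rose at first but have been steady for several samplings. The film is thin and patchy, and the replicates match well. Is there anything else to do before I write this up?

Look inside your largest clusters using XZ and YZ views at every time point. Even thin, patchy films can contain clusters that stain only on the outside, letting biovolume stay level while cells increase severalfold. Matching replicates would share that bias.

Then split your coupons, imaging one piece and measuring cell counts or intracellular ATP per area on the other. If those rise and clusters look hollow, follow their trend and treat biovolume as a lower bound. Without these checks, your curve cannot show that growth has ended.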